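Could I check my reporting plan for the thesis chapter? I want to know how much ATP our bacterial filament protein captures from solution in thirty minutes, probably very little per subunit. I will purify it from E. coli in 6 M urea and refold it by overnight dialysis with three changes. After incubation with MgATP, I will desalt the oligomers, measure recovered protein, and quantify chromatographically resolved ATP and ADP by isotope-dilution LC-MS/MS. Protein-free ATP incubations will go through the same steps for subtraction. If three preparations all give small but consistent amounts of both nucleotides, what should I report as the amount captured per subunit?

What does the instrument actually count? It counts ATP and ADP that travel with the protein. Could free ATP leak through desalting? Yes, but the protein-free incubations estimate that. Could ATP fragment into ADP in the source? Chromatography separates them first. Isotope standards handle ion suppression, and measuring recovered protein handles column losses. Weakly bound nucleotide may escape, so the result describes what stays bound.

But did that nucleotide arrive during your thirty minutes? That requires the protein to start empty. It was made in E. coli, amid millimolar ATP and plenty of ADP. Would 6 M urea strip it? For a fully unfolded monomer, I'd expect so. Filament proteins can keep oligomeric structure in urea, though. A small resistant fraction could shelter nucleotide, and dialysis removes only what is released.

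Does a small fraction matter? Here it does, because you expect very little per subunit. If one subunit in a hundred stayed loaded, that might be your entire signal. The protein-free blank cannot show this. Three preparations could agree because the same purification leaves the same residue. Does finding ADP prove fresh binding and hydrolysis? No, it could have come from the cells too. I can't say carryover is more likely than not, but it is a real risk at this scale.

Would subtracting protein incubated without ATP settle it? That gives net gain. It misses new nucleotide that replaces old, so a label answers your question more directly.

From the present design, I'd report only total ATP and ADP retained per subunit, with their origin undetermined. To report capture, run the incubation with carbon-13 labeled ATP whose mass differs from your internal standards. Add labeled ATP and labeled ADP, subtract the protein-free blank, and divide by moles of recovered subunit. That is the amount captured in thirty minutes and retained through desalting.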